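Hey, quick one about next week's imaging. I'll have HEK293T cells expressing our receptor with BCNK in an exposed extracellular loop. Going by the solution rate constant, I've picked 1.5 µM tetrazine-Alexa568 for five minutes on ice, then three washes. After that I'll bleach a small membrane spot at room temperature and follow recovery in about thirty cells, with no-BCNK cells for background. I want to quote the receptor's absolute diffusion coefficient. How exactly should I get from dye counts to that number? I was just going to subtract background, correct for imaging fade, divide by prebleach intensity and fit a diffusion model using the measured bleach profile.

The diffusion coefficient comes from how quickly fluorescence returns over a known distance, so the signal needs to be proportional to the local concentration of labelled receptor. The number of receptors per dye does not need to be known.

The solution rate constant may overestimate labelling on a cold cell surface, leaving many receptors unlabelled after five minutes. That fraction, however, multiplies the prebleach and recovery signals equally and cancels on normalisation. Incomplete labelling would cost precision without changing the recovery time, and there is no particular reason for an exposed site to select a subset with different mobility.

Continued labelling during recovery could mimic diffusion, but three washes leave little free dye, and the linkage is covalent. The charged dye and cold incubation largely confine labelling to the surface, while the no-BCNK cells estimate nonspecific signal. Trafficking can resume at room temperature, but should usually be slow compared with recovery of a small spot. Diffusion during the bleach could distort the nominal spot size, which using the measured profile largely addresses. None of these gives good reason to change the method.

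For each cell, subtract background from the spot and from an unbleached reference region, divide the spot by the reference to correct fading, and scale the prebleach mean to one. Use the first postbleach profile, calibrated in micrometres, as the initial condition for a two-dimensional diffusion model on a flat stretch of membrane. Fit the diffusion coefficient and mobile fraction against the actual frame times, then summarise the per-cell estimates with their spread.

The planned analysis is very likely sound, so go ahead as intended. It gives an absolute coefficient in square micrometres per second for the mobile surface receptor at room temperature, with no correction for labelling efficiency.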